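Dear colleague,

Antithrombin staining is supposed to tell cell biologists whether a surface sugar, heparan sulfate, carries a modification called 3-O-sulfate. Yet antithrombin binds only some of the arrangements containing it. Delete one enzyme and the staining can vanish while most of the modification stays put.

Microbiologists surveying deep rock have a related difficulty. They remove known contaminants from their DNA results and regard what remains as native. Because their lists were compiled largely from bacteria, stray archaea go unflagged. Both groups are tempted to read "none that I can recognise" as "none". That brings me to your proposal.

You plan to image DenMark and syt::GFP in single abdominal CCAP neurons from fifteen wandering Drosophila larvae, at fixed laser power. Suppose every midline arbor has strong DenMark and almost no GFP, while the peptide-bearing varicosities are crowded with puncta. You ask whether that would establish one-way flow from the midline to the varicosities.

Your argument also turns a selective probe's silence into complete absence. The dense-core vesicles that store peptide are like the sugar motifs that bind, or the bacteria on the list. Small clear vesicles, which store classical transmitters and often lie elsewhere, are the potentially unrecognised remainder. Miss them, and you would draw a one-way arrow through an arbor that both receives and sends.

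These midline arbors can make output synapses with hardly any syt::GFP. Judging from staining patterns, the reporter probably travels mainly with peptide vesicles, so your varicosities would vouch only for that pool. With the present design, please report likely input and leave synaptic output open.

To go further, repeat the clones with nsyb::GFP and add peptide immunostaining. Midline nsyb::GFP alongside DenMark, without peptide, would suggest mixed synaptic function. Then take that region to serial-section immunogold electron microscopy, and accept an output where clustered clear vesicles or a dense bar face a postsynaptic thickening.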